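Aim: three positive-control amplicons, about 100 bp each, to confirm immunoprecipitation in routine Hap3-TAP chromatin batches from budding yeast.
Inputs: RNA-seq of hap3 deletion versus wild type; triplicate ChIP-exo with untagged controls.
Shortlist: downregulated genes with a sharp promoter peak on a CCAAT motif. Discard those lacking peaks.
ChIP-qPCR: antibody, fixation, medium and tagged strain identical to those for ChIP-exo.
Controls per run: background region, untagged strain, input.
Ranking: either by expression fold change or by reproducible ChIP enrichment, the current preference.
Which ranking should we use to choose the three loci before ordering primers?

These amplicons have one job, which is to show that Hap3-TAP chromatin was recovered in a given batch. The useful property is therefore a large, consistent signal over background. Expression fold change measures how strongly a gene depends on Hap3, which also reflects promoter context, RNA stability and the indirect effects of impaired respiration. Requiring a peak removes most purely indirect targets, but among those remaining, the most responsive gene need not be the best recovered.

The likeliest way for an enrichment ranking to mislead is for a reproducible peak to reflect something other than specific binding. Highly transcribed yeast loci can appear in immunoprecipitations of unrelated proteins, and untagged controls do not always capture the whole effect. Here, however, each candidate has a sharp promoter peak on the CCAAT motif recognized by the Hap complex and loses expression when HAP3 is deleted. Broad, transcription-associated background is very unlikely to satisfy all those conditions.

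A real peak could also fail to carry over into routine batches. Hap complex activity depends on carbon source, and recovery depends on crosslinking and the tag, but medium, fixation, antibody and strain are all identical to those used for ChIP-exo. The remaining difference is the readout. Exonuclease digestion and library preparation may shuffle the order of strong sites relative to qPCR, yet the exact order is unimportant as long as the chosen sites are well enriched. Amplicons of about 100 bp at the peaks suit sheared chromatin, and having three protects against one mediocre performer.

Finally, the shortlist may omit strongly bound genes whose expression does not change. That would matter for a catalogue of targets, but costs little when only three dependable sites are needed. Input, the background region and the untagged strain already provide the comparisons required to interpret each run, so a separate validation would add little.

Rank the shortlist by reproducible ChIP enrichment and order primers for the top three loci.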